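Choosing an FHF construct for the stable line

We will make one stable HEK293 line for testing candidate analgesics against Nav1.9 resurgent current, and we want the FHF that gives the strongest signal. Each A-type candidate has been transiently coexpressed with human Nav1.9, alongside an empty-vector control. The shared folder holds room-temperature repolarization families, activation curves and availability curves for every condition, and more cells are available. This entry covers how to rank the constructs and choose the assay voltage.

Rank the constructs by the brief hump about 2 ms after repolarization, and keep the late current out of the score. The late current occurs without FHF, so ranking by the largest current in the sweep could commit us to a line and voltage that assay the wrong thing.

1. Confirm that all files use the same protocol: a −120 mV hold, 20 ms at +30 mV, and 100 ms returns from +10 to −100 mV in 5 mV steps. Scores are comparable only after identical conditioning.
2. Superimpose normalized candidate and empty-vector traces. The early hump missing from the controls is our signal.
3. Fix one scoring interval, from when control tails have largely decayed until just before the slow current develops. This choice matters most. A 4 ms start sacrifices roughly 20% of the peak at −70 mV, so begin sooner if the tails allow.
4. Score each sweep as 100 × (largest leak-subtracted inward current in the interval)/(peak transient current near −30 mV). Leave the final current unsubtracted. It grows mainly after the hump, and removing it would penalize whichever construct has the most.
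5. Record some 1 s returns. The scored component should decay, with a time constant near 8 ms at −70 mV, while the slow one remains.
6. Plot the final current separately against voltage, and compare its shape with activation(V) × availability(V) × (V − Erev). Use each construct's own curves, since A-type FHFs can move availability by about +10 mV. A match supports window current, although that mechanism is only inferred from voltage dependence.
7. Choose the construct and voltage with the largest reproducible early score above control. Expect the best voltage to be near −85 mV.

These timings and voltages assume room temperature and a fluoride-based internal solution. Recheck them if the final assay differs.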